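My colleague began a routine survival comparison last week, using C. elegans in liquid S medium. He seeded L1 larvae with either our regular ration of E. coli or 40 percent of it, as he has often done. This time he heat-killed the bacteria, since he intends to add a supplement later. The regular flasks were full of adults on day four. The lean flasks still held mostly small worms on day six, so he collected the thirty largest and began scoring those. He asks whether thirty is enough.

The telling detail is that he kept his old dilution when he changed to heated food. Larvae can mature on live bacteria diluted roughly thirtyfold, whereas merely halving a heat-killed ration can put them into dauer, an arrested larval stage. Loss of nutrients during heating is the likely explanation. His healthy controls show that the regular ration is sufficient, but they say nothing about how much there is to spare.

The small worms are probably dauers, and the thirty largest are a selected minority. Collecting more would not remove that bias. I recommend the following steps.

1. Examine the remaining worms for thin, dark bodies and absent pumping. Expose a sample to 1 percent SDS, in which dauers stay alive.
2. Standardize heating temperature, heating time, storage and worm density, since each may change the amount of food required.
3. Start again with all larvae on the regular ration. Wash them as young adults and divide them between 100 and 40 percent. This is the change that matters most.
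4. If he needs restriction throughout life, first try the actual batch at 200, 100, 75, 50, 40 and 25 percent. Parallel live-food cultures will isolate the effect of heating. Record the proportion of adults each day for about a week.
5. Pick a ration at which nearly every larva matures, and set the schedule afterward. If 40 percent fails, he can dilute less, raise the baseline, or return to restricting adults.
6. Check that every group is adult before scoring deaths, and test each new batch of food.

The twofold figure rests on little evidence, so his own batch must decide the limit. Whether 40 percent lengthens adult life remains a separate question, which the repeated experiment can answer.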